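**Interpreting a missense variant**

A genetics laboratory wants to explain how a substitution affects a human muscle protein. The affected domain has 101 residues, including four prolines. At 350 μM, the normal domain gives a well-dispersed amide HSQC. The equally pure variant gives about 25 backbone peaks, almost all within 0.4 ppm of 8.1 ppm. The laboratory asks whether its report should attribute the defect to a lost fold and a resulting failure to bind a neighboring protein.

The telling detail is that about 70 peaks are missing. Subtracting the prolines and the first residue leaves 96, and a freely tumbling unfolded chain should show most of them despite overlap. The variant may instead be folded but aggregated, with its ordered residues broadened beyond detection.

The report should therefore wait for a second measurement. Lower the concentration to roughly 20 μM, lengthen acquisition substantially, and introduce CHAPS stepwise to about 10 mM without altering pH or temperature. Recovery of many dispersed resonances, sought at low contours, favors a retained fold. A nearly complete set that stays sharp and clustered favors disorder. As this test has had little validation, check particle size independently by size-exclusion chromatography.

Loss of binding needs its own evidence, and a negative result in CHAPS is unreliable. Observe the ¹⁵N-labeled neighbor in detergent-free buffer with a small excess of unlabeled variant, measuring both attenuation and shifts. Assess specificity with a nonbinding control and by comparing the affinities of longer constructs that include or omit the domain.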